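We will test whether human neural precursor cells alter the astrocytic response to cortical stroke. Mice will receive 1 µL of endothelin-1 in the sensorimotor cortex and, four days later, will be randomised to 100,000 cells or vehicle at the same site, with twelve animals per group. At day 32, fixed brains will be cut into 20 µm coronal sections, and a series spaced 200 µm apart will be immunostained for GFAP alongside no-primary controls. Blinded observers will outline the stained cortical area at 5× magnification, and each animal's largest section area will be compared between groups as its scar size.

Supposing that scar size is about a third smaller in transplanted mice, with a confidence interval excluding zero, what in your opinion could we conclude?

My first thought is whether one section can represent a three-dimensional scar. A narrower but longer scar could have a smaller maximum area and the same volume. To erase a one-third reduction, though, transplanted scars would need to be about 50% longer, or comparably different in shape. With the same focal injection and subsequent randomisation, I see little reason to expect that. Sampling every 200 µm should also come close to the peak of a lesion roughly a millimetre or more across, with similar error in both groups.

I also wonder about the graft, since human precursors can express GFAP and may provoke an immune response. Both would tend to enlarge the stained area, so they are unlikely explanations for a reduction.

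Then I ask what a smaller outline means biologically. It could reflect less astrocyte reactivity around the same injury, or less injured tissue for astrocytes to surround. Treatment on day four comes after most acute neuronal death, but secondary damage and tissue contraction can still change. That leaves the mechanism open without undermining the treatment comparison.

I would conclude that transplantation reduced the maximal cross-sectional extent of the GFAP-positive cortical scar at day 32 by about a third, within the stated interval, supporting an altered astrocytic response to stroke. Summing the existing section areas and multiplying by 200 µm would provide a volume estimate, which I would expect to agree in direction. I would not infer direct action on astrocytes or better functional recovery from this measurement.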